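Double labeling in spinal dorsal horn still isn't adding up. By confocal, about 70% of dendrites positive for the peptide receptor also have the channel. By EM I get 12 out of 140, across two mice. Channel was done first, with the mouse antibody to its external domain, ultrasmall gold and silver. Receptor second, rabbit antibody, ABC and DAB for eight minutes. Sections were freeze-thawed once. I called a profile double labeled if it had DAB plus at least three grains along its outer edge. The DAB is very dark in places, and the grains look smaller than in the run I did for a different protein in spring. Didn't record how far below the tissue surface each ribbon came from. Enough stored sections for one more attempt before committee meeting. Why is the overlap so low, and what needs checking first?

Check your scoring rule first. If "outer edge" means the extracellular side, you may be rejecting real label. K57/1, a mouse monoclonal raised against an external loop of Kv4.2, labels the cytoplasmic side in fixed brain, where dark DAB could hide it. The reason is unknown and other antibodies may differ, so look up your clone and count both sides.

You may also be losing silver. Osmium oxidizes it, which could explain the smaller grains, and your three-grain rule turns modest losses into negatives. Depth matters too, since gold labeling often fades sooner than peroxidase.

Check your existing grids before using more tissue. Compare grains in cleanly cross-sectioned dark, pale and DAB-free dendrites, near the tissue-resin interface and farther in.

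- Grains lining the inner membrane face suggest you scored the wrong side. Rescore with those included. Confirm specificity with knockout tissue if available and an antibody to an intracellular region.
- Tiny grains everywhere suggest silver loss or underdevelopment. Use fresh enhancer, gold tone, and reduce osmium to 0.5% for 15 to 20 minutes.
- Grains missing mainly from dark profiles suggest masking. Cut DAB to 2 to 4 minutes and dilute the receptor antibody two- to fourfold.
- Overlap falling with depth indicates poor penetration. Recut your blocks and score only the outer few micrometers, in fields containing both labels.
- Plenty of deeper cytoplasmic grains suggest a scoring mismatch, because confocal includes intracellular channel. Rescore with those included, then at one and two membrane grains, against background.

Don't expect to reach 70%. One thin section samples little of a dendrite's membrane, and confocal can merge dendrites with adjacent labeled terminals. Following 20 to 30 DAB profiles through serial sections will test both possibilities.

For the last run, keep the freeze-thaw and pilot two enhancement times on a few pieces, comparing channel alone with the double label, and include omission of each primary. Incubate the channel antibody for about 48 hours at 4 °C. If grains survive only in the single label, move enhancement after DAB, checking with a no-gold control that DAB isn't attracting silver. Commit the remaining sections after seeing the pilot by EM.

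If gold stays sparse, swap labels so the channel gets the more sensitive peroxidase. For committee, present 12 of 140 as a likely underestimate, with rescored counts per mouse.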